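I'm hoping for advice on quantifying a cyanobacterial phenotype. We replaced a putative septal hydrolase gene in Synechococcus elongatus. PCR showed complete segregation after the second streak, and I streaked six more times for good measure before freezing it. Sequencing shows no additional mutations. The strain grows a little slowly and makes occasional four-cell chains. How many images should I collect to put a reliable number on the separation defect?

Those six extra streaks matter more than your image count. That much propagation can erase much of a separation defect without leaving a detectable suppressor, although evidence is limited to another species.

Make fresh, independent transformants, logging every streak. Freeze and measure each as soon as segregation is complete, including the feeblest. Streak them and the parent six more times, then compare briefly revived early and late stocks for growth and the full range of chain lengths. If the longest chains vanish or growth improves, quote the early figures as your best estimate, alongside the later ones.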